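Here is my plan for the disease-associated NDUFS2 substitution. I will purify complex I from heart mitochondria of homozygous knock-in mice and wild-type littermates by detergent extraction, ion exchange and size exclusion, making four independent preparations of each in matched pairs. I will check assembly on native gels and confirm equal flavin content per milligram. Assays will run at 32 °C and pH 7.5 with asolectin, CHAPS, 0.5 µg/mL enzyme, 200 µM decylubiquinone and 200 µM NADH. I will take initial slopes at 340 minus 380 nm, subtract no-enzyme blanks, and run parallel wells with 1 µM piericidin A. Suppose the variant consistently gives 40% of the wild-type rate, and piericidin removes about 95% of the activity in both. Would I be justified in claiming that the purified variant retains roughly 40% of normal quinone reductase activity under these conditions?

Your slopes measure the disappearance of NADH, and complex I can oxidize NADH without reducing quinone at its proper site. The flavin can pass electrons to oxygen or directly to a soluble quinone, and a no-enzyme blank would miss both. That could matter for an NDUFS2 substitution, since the subunit helps form the quinone pocket and a badly damaged enzyme might keep its flavin reactions. But piericidin leaves those reactions running, and it removes about 95% of your activity in both genotypes. Subtracting the remainder gives 38 against 95, which is still 40%. The same control, together with your two-wavelength measurement, makes drifting turbidity from the lipid an unlikely contributor.

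Could you simply have less enzyme in the variant wells? Equal flavin per milligram argues against extra contaminating protein or lost cofactor, and the native gels will show whether that flavin belongs to assembled complex. Provided those checks come out as expected, neither explanation can account for a 60% deficit. The mice are homozygous, so there is no wild-type subunit to supply the remaining activity, and agreement across four matched pairs makes an unlucky purification improbable.

Mammalian complex I can also rest in a deactive state and speed up once turnover begins, so a variant that reactivated slowly could give a shallow early slope. You would see that as a lag in the traces you are already collecting, and nothing you describe suggests one. The variant might also bind decylubiquinone more weakly or tolerate detergent less well. Those would be explanations for its lower activity in this assay. They would matter if you claimed a maximal turnover rate or a rate in the living heart, but you have confined your statement to purified enzyme under specified conditions.

So yes, I would be confident in the claim as you have worded it, and I would run the plan unchanged. Report the piericidin-sensitive rates with their spread across the four pairs, and say that the purified variant retains roughly 40% of normal quinone reductase activity.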